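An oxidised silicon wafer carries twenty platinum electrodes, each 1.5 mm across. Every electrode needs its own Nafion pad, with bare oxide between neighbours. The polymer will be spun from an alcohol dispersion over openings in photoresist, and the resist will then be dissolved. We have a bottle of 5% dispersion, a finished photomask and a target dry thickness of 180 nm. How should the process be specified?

Begin with how a pad comes to have its measured thickness. Liquid covers the surface, solvent leaves, and solids remain. Conserving the volume of those solids gives:

Wet thickness ≈ dry thickness ÷ solids volume fraction.

Nafion is about two and a half times as dense as isopropanol, so a working dispersion of 0.8% by weight is about 0.3% by volume. A 180 nm pad therefore comes from roughly 0.18 µm ÷ 0.003 = 60 µm of liquid.

Now let that level fall. A 1.8 µm wall, chosen as ten times the dry film, emerges only after about 97% of the liquid has gone. By then the polymer may form a sheet that will tear or pull pads off. An 18 µm wall emerges at only about 1% solids by volume, when the dispersion can still flow into separate pools. This suggests walls about a hundred times the dry film, and the process follows.

1. Form the openings in 15–20 µm of AZ 4620 or a similar resist.
2. Mix one part 5% dispersion with five parts isopropanol. Alcohol can attack resist, but thick resist has tolerated this mixture.
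3. Spin at 750–1000 rpm for 3–10 seconds.
4. Promote bonding with 20 minutes at 120 °C in a convection oven. Expect about 60–420 nm.
5. Establish the liftoff solvent, soak and agitation on a coupon carrying the smallest pads, confirming that the baked resist strips.
6. Measure thickness within the pads, since wells may hold extra liquid, and adjust dilution or speed. Profile for rims and count lost or joined pads. If polymer bridges the walls, deposit less before considering thinner resist.

This derivation is a plausible explanation of one laboratory's experience at millimetre scale and above. It neither fixes a minimum wall height nor proves that thin resist fails. Check smaller pads, especially as their width nears the resist height.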